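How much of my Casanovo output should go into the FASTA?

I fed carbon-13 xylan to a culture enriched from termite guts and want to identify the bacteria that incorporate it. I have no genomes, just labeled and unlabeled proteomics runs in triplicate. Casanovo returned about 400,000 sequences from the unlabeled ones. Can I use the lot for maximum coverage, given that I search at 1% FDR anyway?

Keep only scores above 0.99 to start with, and cut before searching. The full output includes slightly wrong sequences with the right mass, which can beat both the real peptide and the decoys. No later cleanup recovers the displaced answer, so a smaller database can yield more correct labeled peptides.

Search with cleavage off at 1% FDR. Because the best threshold varies, redo the entire search at a few cutoffs and take whichever gives the most labeled peptides seen in at least two samples and matching plausible gut bacteria.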